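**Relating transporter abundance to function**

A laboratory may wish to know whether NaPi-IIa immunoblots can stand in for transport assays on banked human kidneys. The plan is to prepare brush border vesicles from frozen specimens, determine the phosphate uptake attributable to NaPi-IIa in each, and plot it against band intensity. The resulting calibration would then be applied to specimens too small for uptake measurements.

In human kidney vesicles, inhibitor-sensitive phosphate uptake depends on the inhibitor chosen. LC-1, despite its reputation as a NaPi-IIa blocker, inhibits all three SLC34 proteins and suppresses approximately 20–40 percentage points more sodium-dependent uptake than selective BAY-767. A calibration built on LC-1 alone therefore probably credits the NaPi-IIa band with too much transport. The discrepancy is established for frozen kidneys from infants and from hypertensive adults in late middle age; use both compounds for other donors too.

1. Treat matched aliquots with 100 µM LC-1, 100 µM BAY-767 or vehicle, each containing 1% DMSO.
2. Measure uptake over 10 seconds at 25°C and pH 7.4.
3. Correct uptake in 125 mM NaCl by subtracting that in 125 mM KCl.
4. Subtract each corrected inhibitor value from the corrected vehicle value, and also express this drop as a percentage of vehicle.

Neither result has been benchmarked against a separate measure of human NaPi-IIa activity. State the assumption that BAY-767 retains its selectivity at 100 µM, then draw two plots. Label the BAY-767 plot "minimum NaPi-IIa activity" and the LC-1 plot "estimated total SLC34 activity".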